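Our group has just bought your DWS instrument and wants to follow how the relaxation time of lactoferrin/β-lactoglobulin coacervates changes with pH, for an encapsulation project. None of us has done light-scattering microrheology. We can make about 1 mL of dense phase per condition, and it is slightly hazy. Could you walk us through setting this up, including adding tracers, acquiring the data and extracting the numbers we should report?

I'd add about 1% by volume of 500 nm polystyrene tracers and measure in transmission in a 2 mm cuvette, which typically takes about 0.5 mL. DWS needs a milky sample in which tracers dominate the scattering, so slight haze is fine. Practice on a glycerol solution of known viscosity, then on one pH.

- Prepare the dense phase at each pH with matched ionic strength. Centrifuge out stray droplets, record the final pH and keep the supernatant.
- Choose PEG-coated beads to limit protein binding. Rinse them in supernatant, pellet them and slowly stir in the dense phase. Check for clumps under a microscope.
- Load with a positive-displacement pipette, spin gently to remove bubbles, seal and equilibrate at 25 °C for 30 minutes.
- Calibrate against the same beads in water in a matching cuvette to obtain the transport mean free path, l*. Aim for a thickness of at least five to ten times l*, adding beads if needed.
- Enter the bead size and the coacervate's refractive index, ideally measured. Collect three runs of 5 to 10 minutes. If the correlation function doesn't decay fully, run longer or use echo mode if fitted.
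- Convert to mean squared displacement (MSD), then to the moduli G′ and G″, discarding the noisy ends.

For the relaxation time, fit G′ and G″ together to one and then two Maxwell modes, with ω in rad/s, keeping the second only if it clearly improves the fit. Report the slower time, checking that its inverse lies within your measured range, plus the faster time and the modes' viscosity ratio if resolved. The usual shortcut, 1/ω at the crossover, can follow the faster mode and distort your pH trend, so label it a crossover time. The correlation decay time is no substitute, since it depends on bead loading.

Also report the crossover modulus and zero-shear viscosity, taken where G″/ω levels off at low frequency, as means and standard deviations from three preparations. The fit needs no crossover, but if neither model describes the data or constrains the time, report viscosity and the frequency range covered.

Repeat one condition with 1 µm beads, since matching moduli suggest you're measuring bulk behavior. If they disagree or the beads keep clumping, use a small cone-plate rheometer. Start with pH steps of about 0.25 between 5 and 6.25, because this pair's coacervation window is narrow.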